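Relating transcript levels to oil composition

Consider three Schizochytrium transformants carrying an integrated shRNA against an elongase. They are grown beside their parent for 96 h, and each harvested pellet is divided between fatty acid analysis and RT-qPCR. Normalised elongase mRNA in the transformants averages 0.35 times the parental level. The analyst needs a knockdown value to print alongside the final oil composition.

The standard calculation is sufficient: K = 1 − 0.35 = 0.65, reported as 65% at 96 h with the variation among transformants. An allowance for fading is needed when an early sample stands in for a late one, because this species silences less effectively in older cultures, conceivably through having no RNA-dependent RNA polymerase. In this example, the RNA came from the harvest pellet itself. Whatever weakening occurred is already contained in the result, and subtracting anything further would count it twice. The analyst can print the value unchanged.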